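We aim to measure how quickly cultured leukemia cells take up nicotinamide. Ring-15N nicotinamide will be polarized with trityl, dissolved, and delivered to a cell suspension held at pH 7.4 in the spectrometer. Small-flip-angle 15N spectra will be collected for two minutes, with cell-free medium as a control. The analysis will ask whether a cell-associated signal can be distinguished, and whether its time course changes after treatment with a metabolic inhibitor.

Uptake can be analyzed only if polarized substrate reaches the cells. Dissolving at physiological pH is the natural choice, but in at least one DNP system this abolishes the ring signal during transfer, whereas pH 12–13 retains it. The effect varies among laboratories, so cell-free runs will come first.

We will dissolve about 50 mg of sample in 4 mL of pH 13 medium (40 mM Tris, 0.2 g/L EDTA, roughly 0.15 M NaOH). Cells cannot tolerate this solution. At the magnet, we will add about 10 μL of concentrated HCl per 500 μL, shake hard for about 4 seconds and acquire immediately. The acid dose will be set beforehand on unpolarized solution to avoid overshoot. We will budget for losing about 80% of the polarization, and possibly up to 97%.

This neutralized sample will be compared with a neutral dissolution from the same batch, with equal EDTA, volume, route and delay, and final pH verified. A usable neutral signal that is at least as strong selects neutral transfer. We will adopt base if it clearly wins and leaves enough signal to detect the small cell-associated fraction.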